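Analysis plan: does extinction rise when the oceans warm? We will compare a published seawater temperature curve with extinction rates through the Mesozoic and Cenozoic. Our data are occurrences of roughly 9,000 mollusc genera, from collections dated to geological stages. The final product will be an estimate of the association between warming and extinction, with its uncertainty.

Fossil occurrences arise when a living lineage happens to be buried, preserved and collected. Its extinction therefore postdates its last fossil by a gap inferred from the preservation rate. Wrong preservation rates could shift extinctions into or out of warm intervals.

Our dataset requires PyRate's Gibbs sampler, so we will omit Gamma heterogeneity among lineages (-mG). Together they can yield stable-looking chains with conflicting preservation rates, which pooling would pass off as dating uncertainty.

Ten replicates, with ages drawn per collection and records extending beyond our interval, will use the model chosen by -PPmodeltest and -pP 1.5 0. Each will run for 10 million iterations with 10% burn-in, and longer until all effective sample sizes exceed 200.

Two checks must precede any temperature comparison. Replicates must agree on preservation in each bin, and Gibbs must closely match Metropolis-Hastings on a subset. We will then pass -ginput times to LiteRate, starting at 200 million iterations, and pool converged runs after burn-in. Because lineage differences remain unmodelled, we will examine their influence using -mG with Metropolis-Hastings on smaller groups.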